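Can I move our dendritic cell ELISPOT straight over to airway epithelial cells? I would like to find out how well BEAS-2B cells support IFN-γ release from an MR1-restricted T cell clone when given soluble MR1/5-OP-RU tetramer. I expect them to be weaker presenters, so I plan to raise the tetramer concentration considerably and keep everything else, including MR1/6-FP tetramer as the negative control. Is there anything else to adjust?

You will need more tetramer. A half-maximal response takes roughly 200 pM with BEAS-2B, against about 0.2 to 1 pM with dendritic cells. But recheck your negative control as you go up.

It is tempting to assume that a non-stimulatory ligand is blank at any dose. Yet MR1/6-FP tetramer, which is quiet when plate-bound, causes IFN-γ release at high concentrations with dendritic cells. That is a qualitative finding in just one clone, its cause is unknown, and whether epithelial cells do the same is an open question. There is no threshold you can look up.

Plate your BEAS-2B cells and clone together. Add MR1/6-FP at the highest concentration you intend to use and at dilutions covering every other planned dose. Put MR1/5-OP-RU beside it at identical concentrations, spanning both sides of 200 pM, and include wells with neither reagent.

If the control stays level with those wells, use the whole range. If it rises, try less of both, without assuming that will solve it. Settle on a concentration only when the agonist still works and its control is flat.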